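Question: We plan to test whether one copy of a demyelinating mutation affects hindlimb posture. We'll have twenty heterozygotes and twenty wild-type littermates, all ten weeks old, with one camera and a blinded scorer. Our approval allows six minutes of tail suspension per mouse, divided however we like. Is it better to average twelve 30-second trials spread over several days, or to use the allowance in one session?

Best answer: All twelve trials would stop at the same early moment, one that works for severe disease. If a weak effect takes longer than that to surface, it will be scored as no effect, however precisely you average.

People who fish sugar-binding proteins out of phage libraries meet this problem. Rare binders can build up so slowly, perhaps because they bind weakly, that the customary three or four rounds of selection seem to yield nothing.

Your heterozygotes are the likely latecomers, and you risk a convincing but false report of normal posture. Selection at least carries its gains from round to round. Your mice might recover during every rest if fatigue drives closure, which is plausible but untested.

Use one session. Mildly neuropathic mice can hold a normal spread for the first minute or two and only then begin closing, while most wild types stay spread for the full six. Film continuously with the abdomen visible, and stop for distress. Have your scorer measure the angle between the hindlimbs at 1–2 and 4–5 minutes, using landmarks agreed beforehand. Treat each mouse as one observation, and compare late angles before calling the result negative.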